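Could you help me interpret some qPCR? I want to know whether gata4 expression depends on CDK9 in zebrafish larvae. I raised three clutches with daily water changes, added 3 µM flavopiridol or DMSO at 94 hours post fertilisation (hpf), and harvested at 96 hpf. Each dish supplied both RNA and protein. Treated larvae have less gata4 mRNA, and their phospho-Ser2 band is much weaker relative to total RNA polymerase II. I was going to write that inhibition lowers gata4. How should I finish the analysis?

Your reading is reasonable, and an ordinary comparison of treated and vehicle siblings will do.

A 96 hpf sample can mislead when larvae have spent days in flavopiridol. Over that time Ser2 phosphorylation can recover, and a transcript that first fell can climb above control. Your larvae met the drug at 94 hpf, only two hours before harvest, and your blot shows that the target was suppressed when you took the RNA. You already have the early response, so you need no longer time course to answer this question.

1. Quantify the blot from unsaturated exposures. Divide phospho-Ser2 by total polymerase II in each lane, then divide each treated value by that of its sibling control. Report this ratio as your evidence of inhibition.
2. Confirm that your reference transcripts have steady Ct values at equal RNA input. Long-lived messages are the best choice, because flavopiridol reduces transcription broadly.
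3. Average the technical replicates, and calculate ΔCt as the gata4 Ct minus the mean reference Ct.
4. For each clutch, subtract the vehicle ΔCt from the treated ΔCt to obtain ΔΔCt. Relative expression is 2^(−ΔΔCt), provided that the primers amplify with close to 100% efficiency.
5. Run a paired test on the ΔCt values, treating the clutch as the replicate. Plot all three fold changes and give a confidence interval.

If the decrease holds up, write that two hours of flavopiridol reduced both Ser2 phosphorylation and gata4 mRNA, consistent with CDK9 activity supporting gata4 expression.

The usual limits on an inhibitor experiment still apply. Flavopiridol acts on other kinases, so a firm attribution to CDK9 would need genetic support with the loss of protein measured. Whole larvae also cannot tell you what happened specifically in the heart. Neither limit is a reason to treat your decrease as an adaptation to the drug.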